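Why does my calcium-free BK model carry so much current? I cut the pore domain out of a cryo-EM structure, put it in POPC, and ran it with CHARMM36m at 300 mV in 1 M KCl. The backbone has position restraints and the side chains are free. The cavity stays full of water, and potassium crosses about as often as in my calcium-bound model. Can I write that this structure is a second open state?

Not yet, because your restraints could produce exactly that result. This cavity can shut by dewetting, which needs the inner helices to edge closer and present their hydrophobic residues to the pore. Side-chain freedom alone won't allow it.

Go back to the end of restrained equilibration and switch off all protein position restraints in both models. Run at zero voltage for 200 ns minimum, until water occupancy, opposite-helix distances, side-chain directions and hinge hydrogen bonds are steady. Then redo your voltage runs unrestrained, using five to ten replicas of around a microsecond. Each net crossing per microsecond contributes 0.16 pA.

Look for large drops in both water and current relative to the calcium-bound model. Don't wait for a vacuum, since a blocked cavity can hold around half of bulk density. Make sure that the tightening is slight, repeats, leaves the four subunits assembled and doesn't occur in the control, and check that lipid tails haven't caused the drying.

Present the restrained and released results separately. The evidence for this behavior is narrow, and it doesn't establish the physiological closed state.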